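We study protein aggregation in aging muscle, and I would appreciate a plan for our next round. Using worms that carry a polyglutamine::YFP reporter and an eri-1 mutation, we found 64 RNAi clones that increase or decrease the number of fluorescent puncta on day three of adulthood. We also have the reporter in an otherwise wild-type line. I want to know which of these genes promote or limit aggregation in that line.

Design this round to catch effects that change direction. It is tempting to treat eri-1 as a more sensitive copy of the ordinary line, and many hits will indeed just weaken. A few could reverse strongly, however. Deep depletion may do something different from mild depletion, and enhanced RNAi reaches neurons, where a gene might oppose its role in muscle. The evidence comes from a different readout and neither mechanism is proven, so use these checks to learn what applies to yours.

1. Grow both lines in the same batches and image them at the same stage. Use two-sided tests, and keep clones that contradict the screen.
2. Include empty vector and a control with a dependable direction, such as hsf-1 RNAi, which should increase aggregation in both lines.
3. Compute log2(mean puncta with RNAi / mean puncta with that line's empty vector), with confidence intervals from independent plates.
4. Graph the ordinary line against eri-1, adding the identity line and both zero axes. Inspect individual points, because a high correlation can conceal a few flips.
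5. Sort clones into retained, weakened, unresolved and reversed. The last group needs intervals on opposite sides of zero and an independent repeat to guard against batch effects.
6. Review the images of reversed clones for arrest, small bodies or tissue damage, which could change counts indirectly.
7. Feed eri-1 animals each reversed clone mixed with increasing amounts of empty-vector bacteria. If milder silencing gives the ordinary line's direction, depth probably explains the difference. If it does not, compare muscle-restricted with neuronal knockdown. The physiology of eri-1 itself could also contribute.
8. Examine a mutant allele or tissue-specific rescue before saying that a reversed gene promotes or limits aggregation.

Report the reversed clones separately, showing both effects, so that nobody mistakes them for clones that did nothing.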